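A control that pushes in the same direction as a treatment makes that treatment look smaller, because the control's contribution vanishes in the subtraction.

Fly researchers meet this when they silence neurons with tetanus toxin and use a disabled toxin for comparison. The disabled version can itself weaken larval attraction to pheromones, possibly through indirect toxicity. Without larvae expressing neither, the total deficit is understated.

Pharmacologists inject a poorly absorbed antibiotic into rats, expecting to spare the gut bacteria that oral dosing disturbs. Yet repeated abdominal injections of vancomycin shift bacteria-related blood metabolites much as oral doses do, possibly by arriving through bile. In both fields, the supposed zero is already partway to the result.

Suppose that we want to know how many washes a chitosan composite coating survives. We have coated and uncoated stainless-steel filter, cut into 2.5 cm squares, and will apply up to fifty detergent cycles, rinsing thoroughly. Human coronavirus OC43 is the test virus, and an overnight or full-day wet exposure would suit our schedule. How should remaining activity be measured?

The obvious reference, uncoated filter, is another real treatment presumed to do nothing. If it destroys virus, it absorbs the credit, as the disabled toxin and injected drug do, and an intact coating could be declared spent.

That suspicion is justified. Bare steel filter can cut recoverable OC43 by four to five logs in 24 wet hours, although the evidence covers only one filter material. At each wash stage, run coated squares, equally washed bare squares and at least three sterile plastic dishes, matching inoculum, cover film, time and recovery. Recover extra bare squares immediately. The fall from that starting titre to plastic is natural decay, and the gap from plastic to steel is the substrate's work.

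Plastic alone cannot track wear, since washing may uncover active metal. So also dry 75 µL of virus on each surface, uncovered in a safety cabinet for about three hours, conditions in which steel can be inactive. Wherever washed bare steel matches plastic, plot the bare-minus-coated log titre against wash number.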